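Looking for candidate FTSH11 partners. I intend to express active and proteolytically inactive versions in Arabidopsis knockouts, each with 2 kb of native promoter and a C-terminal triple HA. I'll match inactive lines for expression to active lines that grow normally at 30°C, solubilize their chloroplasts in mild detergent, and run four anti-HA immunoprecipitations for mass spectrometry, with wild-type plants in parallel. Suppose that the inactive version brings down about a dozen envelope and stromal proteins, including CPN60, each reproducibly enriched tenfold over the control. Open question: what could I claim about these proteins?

Let's start with why protease trapping works. It was developed on bacterial enzymes such as ClpP and FtsH, and it needs a complex that still assembles and takes in substrates but cannot cut them. FTSH11 has the same separate ATPase and protease domains as bacterial FtsH, so a protease-site mutation should preserve substrate engagement. The knockout background removes native FTSH11 subunits that could destroy the catch, and normal growth of the active lines at 30°C tells us the tag is tolerated.

We might worry that abundant chloroplast proteins simply stick to the beads. The wild-type control measures that, although our inactive lines are functionally mutants and could contain more chaperones. For that to explain the result, those proteins would have to rise about tenfold in the starting extract. This is unlikely across a dozen proteins in plants grown without heat stress, and we can check the inputs.

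CPN60 deserves a separate thought, because it folds imported proteins and might be binding our mutant bait as a client. Native-promoter expression at matched levels makes a large misfolded pool less likely, though a small one could suffice. That leaves the reason for the association open without making the association false. Similar recovery with the functional version would argue against a folding defect caused by the mutation.

We can therefore claim that these proteins reproducibly co-purify with inactive FTSH11 and are candidate partners, which is what the screen set out to find. Envelope and stromal proteins are plausible company for this envelope protease. We can't yet say that they bind directly or are degraded by it. Comparing the two versions, normalized to recovered bait, will help sort them: proteins favoring the inactive form are candidate substrates, while those recovered equally look more like stable partners. Calling any one a substrate, including CPN60, would take evidence of FTSH11-dependent turnover.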